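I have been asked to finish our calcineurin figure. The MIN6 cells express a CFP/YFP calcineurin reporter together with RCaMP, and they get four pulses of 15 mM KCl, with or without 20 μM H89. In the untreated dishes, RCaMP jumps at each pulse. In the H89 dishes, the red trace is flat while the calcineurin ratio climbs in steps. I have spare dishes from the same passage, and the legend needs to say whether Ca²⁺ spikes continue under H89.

Most people would first add ionomycin, see RCaMP brighten, and write "spikes abolished." But that only tests a huge rise. With a Kd near 1 μM, early RCaMP can miss small spikes, and those calcineurin steps make me doubt my detection limit.

I need YC-Nano50, whose Kd is about 50 nM. I'll co-express it with RCaMP in the spare dishes, leaving out the calcineurin reporter because it also uses CFP and YFP. Both sets get identical pulses with and without H89, added beforehand and restored at every washout.

I'll normalize the background-subtracted yellow/cyan ratio and red intensity to baseline, and confirm that both follow every untreated pulse. Then I'll score spikes from YC-Nano50, counting reversible, pulse-locked rises larger than buffer-only exchanges produce.

If it alone responds, the legend will say that spikes persist in parallel cells but RCaMP misses them. I won't claim unchanged amplitudes, since YC-Nano50 saturates and buffers Ca²⁺. If neither responds, I'll rule out resting saturation before writing "no detectable spikes."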